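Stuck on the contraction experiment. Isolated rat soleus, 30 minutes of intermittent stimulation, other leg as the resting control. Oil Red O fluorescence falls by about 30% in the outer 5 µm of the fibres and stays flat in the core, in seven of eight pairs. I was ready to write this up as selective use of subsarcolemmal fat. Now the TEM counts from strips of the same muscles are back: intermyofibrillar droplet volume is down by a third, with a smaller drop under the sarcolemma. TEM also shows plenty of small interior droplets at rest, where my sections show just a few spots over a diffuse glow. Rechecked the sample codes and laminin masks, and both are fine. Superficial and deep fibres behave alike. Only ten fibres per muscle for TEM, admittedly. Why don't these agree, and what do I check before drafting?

My best bet is the Oil Red O, which can make widespread depletion look peripheral. TEM shows plenty of small interior droplets where you see mostly glow, so they are probably buried in the dye's high background and out-of-focus light. They could shrink substantially while the core reading barely moves. The dye may also stain membrane lipids near the edge, exaggerating the peripheral share. Seven of eight pairs agreeing can't exclude a bias shared by every section, so I wouldn't claim selective subsarcolemmal use.

The compartments also differ. Your outer 5 µm includes plenty of intermyofibrillar space, since the true subsarcolemmal layer is usually much thinner. Some of that 30% fall could therefore be intermyofibrillar. Reclassify the TEM droplets by the same 5 µm boundary, if your micrographs allow it, to compare like with like.

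The dye bias is uncertain in rat soleus, so restain a few pairs with BODIPY 493/503, which usually shows more droplets. Fix promptly, avoid detergent, and take confocal stacks within about a day, with a 63× oil objective, one Airy unit and roughly 80 nm pixels. Include a solvent-delipidated section and an unstained one for each dye. If the core glow survives delipidation, it is background. If interior droplets appear and decline with stimulation, you have your explanation. Then extend to all eight pairs, try both 2 and 5 µm bands, and test the region-by-stimulation interaction. BODIPY may have its own bias, so keep TEM as the cross-check.

Ten fibres per muscle makes TEM noisy, so examine the paired differences by animal, check that fibre types are comparable and that stimulated fibres haven't swollen, and add fibres if one or two drive the result. If confocal still can't resolve the droplets, base the localisation on expanded, blinded TEM counts and report Oil Red O as a fall in peripheral staining that may have missed central depletion.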